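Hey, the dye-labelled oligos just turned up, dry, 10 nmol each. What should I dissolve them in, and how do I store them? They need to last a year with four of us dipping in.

Dissolve each in 100 µl of nuclease-free TE (10 mM Tris, 0.1 mM EDTA, pH 8) for a 100 µM stock. For Cy dyes, especially Cy5, use pH 7 to 7.5, as they keep less well in alkali.

1. Spin the tubes before opening, since pellets can come loose.
2. Add buffer, leave for 15 minutes in the dark, then vortex and spin.
3. Split each into five 20 µl aliquots in low-binding tubes, giving one per person and a reserve.
4. Store at −20°C in a lightproof box, avoiding frost-free freezers. They should comfortably last a year.

Have everyone make small 10 µM working aliquots on first thaw, to limit refreezing. The one in use can stay dark at 4°C for a few weeks.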